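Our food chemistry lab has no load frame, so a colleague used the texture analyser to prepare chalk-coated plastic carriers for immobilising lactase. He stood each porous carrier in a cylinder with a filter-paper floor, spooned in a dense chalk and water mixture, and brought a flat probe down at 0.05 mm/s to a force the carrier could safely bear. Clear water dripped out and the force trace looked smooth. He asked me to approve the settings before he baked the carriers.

I asked him to change the probe speed. His 0.05 mm/s is only 3 mm/min, at which full force can be reached with hardly any chalk inside, even in large pores. The mixture probably drains to an immobile cake before it can enter. He should use about 2.5 mm/s, or 150 mm/min, for the whole descent to the same force, checking overshoot on a spare. That figure is untested for a filter floor, so he should increase speed across several carriers, keeping force and baking constant, until their washed, dry weight gain stops improving.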